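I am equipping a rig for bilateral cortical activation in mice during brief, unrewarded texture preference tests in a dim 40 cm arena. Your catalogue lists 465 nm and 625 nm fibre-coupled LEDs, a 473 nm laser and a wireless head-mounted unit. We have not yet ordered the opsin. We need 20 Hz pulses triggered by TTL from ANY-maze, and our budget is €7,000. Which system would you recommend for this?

I would recommend the 625 nm fibre-coupled LEDs, paired with ChrimsonR. In a dim arena, stray blue flashes during the test may weaken or even erase an unrewarded preference, including in mice with no opsin, and mice are much less sensitive to red. Red light also penetrates cortex better, and ChrimsonR follows 20 Hz well.

Use one LED per hemisphere, with a TTL-capable driver, a low-torque two-channel rotary joint, lightweight opaque patch cords and 400 µm high-NA cannulae placed at or just into the cortical surface. A single LED with a simple joint and branching cord is cheaper, but gives less than half the power per side. You will also need an ANY-maze-compatible TTL interface and a power meter. An LED setup like this should normally fit within €7,000, but confirm that with an itemised quote, along with the expected output after the joint and cannula.

Aim to have 3 to 5 mW available at each tip. Start at 1 to 3 mW with 5 to 10 ms pulses, three to four weeks after injection, and use the lowest effective power because synchronous cortical stimulation can cause seizures. Have ANY-maze gate a train generated by the driver or a pulse generator, so that pulse timing does not depend on the computer.

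The 473 nm laser is the better choice only if you become committed to ChR2 and need high power, while the 465 nm LED is the economical option for an existing ChR2 line. The wireless unit is worthwhile if covered areas would snag a cable, but in brief tests in an open 40 cm arena it adds head weight and cost for little benefit.

Red light is not completely invisible to mice, so shield the ferrule junctions and include fluorophore-only controls receiving identical pulses. Shielded red light may well leave their preference intact, but pilot them with pulses during the test and set group sizes from that result, since controls near chance leave no preference for stimulation to reduce. Habituate the animals to the tether for about three days on a neutral floor, then counterbalance texture positions so that any cable pull cannot masquerade as a preference.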